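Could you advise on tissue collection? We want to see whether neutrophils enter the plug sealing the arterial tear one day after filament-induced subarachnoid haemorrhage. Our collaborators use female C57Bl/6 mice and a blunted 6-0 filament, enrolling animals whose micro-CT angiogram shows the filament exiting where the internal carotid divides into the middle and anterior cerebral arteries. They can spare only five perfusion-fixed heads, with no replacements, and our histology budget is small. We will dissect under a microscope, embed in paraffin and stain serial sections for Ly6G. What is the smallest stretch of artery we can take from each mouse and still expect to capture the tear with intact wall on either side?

With five irreplaceable heads, the serious error would be to trim around the place the filament was aimed when it actually went through somewhere else. In a blind perforation that would justify taking a long stretch of artery. Your animals, however, are enrolled on an image of the exit itself, so all five share a documented target. The bifurcation is also a landmark that survives fixation, which means you need not transfer scan coordinates to shrunken tissue.

What differs between the artery scanned and the artery collected is filament withdrawal, a day of clotting and histological processing. A 6-0 filament is roughly 0.1 mm across, and a blunt tip can split the wall beyond its own diameter, but a tear of even several filament widths would fit within a millimetre of the fork. That margin also absorbs modest uncertainty in the scan. Paraffin processing shrinks the tear and its margins together. Since the split could run into any of the three limbs, each needs its own margin, while more distant artery would mostly add sections to pay for.

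The remaining weakness is handling, which all five specimens share. The plug is continuous with the surrounding clot, so cleaning the vessel or pulling it off the brain could remove the very material you want to stain. Keeping a little brain underneath supports it and preserves the distinction between plug and overlying blood. A block this small yields a manageable series, particularly when cut parallel to the plane of the fork.

Take the bifurcation with about 1 mm each of the internal carotid, middle cerebral and anterior cerebral arteries, as one block roughly 2 mm across. Leave the adherent clot and a thin backing of brain attached, cutting the carotid free before lifting the brain. I am confident this will capture the tear with intact flanking wall in mice enrolled this way.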